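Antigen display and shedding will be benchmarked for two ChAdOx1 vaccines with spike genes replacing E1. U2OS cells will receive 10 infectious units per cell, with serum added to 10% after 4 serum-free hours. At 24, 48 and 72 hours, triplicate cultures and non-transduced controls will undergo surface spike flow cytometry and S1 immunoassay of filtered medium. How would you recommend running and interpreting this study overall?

Let's sketch the two pools we're measuring: spike on the cell surface at harvest, and S1 accumulated in the medium. Could vector-induced death distort both? Dying cells could release spike that passes through the filter, while loss of the highest expressers lowers the flow signal. To reverse the comparison, we would need substantial death that differs between vaccines. These vectors lack E1, U2OS cells don't supply it, and 10 infectious units per cell is a moderate dose, so we don't expect a lytic cycle. Some stress or crowding by 72 hours is plausible, but it is unlikely to dominate. A viability dye and cell counts at harvest will cover it.

Next we ask whether the assays see both antigens equally. If the constructs differ in stabilisation or sequence, a conformation-sensitive antibody could make equal amounts look different. We can keep that small by choosing a shared, similarly accessible epitope. An S1 antibody will also lose surface signal when S1 sheds, but that is part of the biology we want to measure. An accompanying S2 stain helps distinguish it from low expression.

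So we can run the study as planned. We titre both stocks by the same method, add serum at four hours, and use separate wells with equal medium volumes for each time point. We detach cells without trypsin and report both the percentage of live cells positive and their fluorescence intensity. We clear the medium, use low-binding filters, and read S1 against standards in matching medium, with non-transduced cultures setting the background. We then report cumulative S1 alongside viable cell numbers and surface signal. More surface spike with less released S1 supports better retention, whereas increases in both suggest greater expression. That gives us a sound comparison of display and shedding in these cells, though it won't by itself rank immunogenicity.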